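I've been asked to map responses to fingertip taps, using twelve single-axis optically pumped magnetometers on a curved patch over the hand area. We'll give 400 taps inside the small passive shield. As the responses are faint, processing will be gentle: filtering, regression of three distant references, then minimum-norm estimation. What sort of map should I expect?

The word "gentle" bothers me, because it means that we're choosing the processing by how much signal it spares. Visibility depends on the background too. Wherever noise overlaps a signal, protecting all of the signal can mean keeping far more of the noise.

Here the overlap is spatial. Interference that survives regression is nearly uniform across a small patch, and so is part of the brain's field. I should therefore expect generous amplitudes but possibly a noisy map, whose best point could sit away from the finger's true location. With median nerve stimulation, the maximum tends to slip posteriorly, though I can't assume that direction for taps.

For nerve stimulation with small clusters like this one, first-order homogeneous field correction can roughly halve sensor amplitudes while improving both signal-to-noise ratio (SNR) and the plausibility of localisation. That is reason enough to include it provisionally.

I'll drop bad channels, regress the references, and multiply the data by M = I − N pinv(N), where N holds the sensors' unit orientations. The lead field gets multiplied by M too, and twelve good channels leave rank nine for the inversion. Then I'll analyse the same trials uncorrected. The correction stays if SNR improves across participants and the maximum lies near the central sulcus, however much the traces shrink.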